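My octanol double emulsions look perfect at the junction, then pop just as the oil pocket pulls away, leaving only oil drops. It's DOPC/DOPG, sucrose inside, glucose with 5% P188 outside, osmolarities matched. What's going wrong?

My best bet is 5% P188 without glycerol, which can rupture vesicles during dewetting, possibly through interfacial tension gradients. This varies between labs, so compare a small batch at 0.1% w/v outside with your current mix, counting vesicles that retain dye.

The bilayer could also be short of lipid, or shear could be tearing the pocket off early. If popping continues:

- Make fresh lipid in octanol, fully dissolved, and try 5 to 10 mg/mL if you're using around 2.
- Lower the outer flow and collect in a well close to the junction, so dewetting happens gently.
- Add 15% v/v glycerol to both aqueous phases, as in the standard recipe, and only then try 5% P188 on both sides. Rematch the osmolarities afterwards.

Also stop the flow and watch. Survival at rest implicates shear, while continued popping points to formulation. If they burst on touching walls, renew the PVA coating. As a fallback, get plain DOPC working with glycerol, then reintroduce DOPG at 10 mol%.

If pockets stay attached at 0.1%, slow confined flow (about 1 mm/s), more lipid (around 25 mg/mL), more DOPG or one minute at 2,000 × g may help.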